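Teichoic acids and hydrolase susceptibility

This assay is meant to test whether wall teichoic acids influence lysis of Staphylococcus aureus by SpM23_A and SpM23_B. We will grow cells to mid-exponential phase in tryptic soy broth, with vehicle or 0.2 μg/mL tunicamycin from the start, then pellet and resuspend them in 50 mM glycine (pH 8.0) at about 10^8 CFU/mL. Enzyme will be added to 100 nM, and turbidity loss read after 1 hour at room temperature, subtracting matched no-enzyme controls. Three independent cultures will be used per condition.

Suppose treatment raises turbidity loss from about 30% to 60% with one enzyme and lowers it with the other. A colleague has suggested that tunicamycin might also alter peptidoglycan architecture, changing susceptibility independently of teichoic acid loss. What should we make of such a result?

Your readout responds to light scattering, which falls when cells lyse but also changes when they clump or settle. Cells depleted of teichoic acids can aggregate and autolyse more readily, so these effects could contribute. However, your matched no-enzyme controls capture the spontaneous part, and a general increase in fragility should help both enzymes. It would not readily double one response while lowering the other. Mix before reading and express loss relative to each suspension's starting turbidity.

Your colleague's suggestion has a real basis, because tunicamycin can inhibit MraY in peptidoglycan synthesis as well as TarO, which starts teichoic acid synthesis. In S. aureus, though, TarO is far more sensitive. A dose of 0.2 μg/mL is in the range that strongly depletes wall teichoic acids, and roughly a hundredfold below growth-inhibitory concentrations. If teichoic acids were irrelevant, you would expect little change with either enzyme, or a shared shift from slight wall weakening. Producing your result would require a substantial off-target remodelling that favours one enzyme and hinders the other, which is unlikely at this dose, particularly if growth is near normal.

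Teichoic acid loss can itself change peptidoglycan, for example by mislocalising PBP4 and reducing cross-linking. That might contribute to the size of the effects, but it is a consequence of losing the polymer, so it still falls within the influence you are testing.

I would take the result as good evidence that wall teichoic acids affect the two enzymes in opposite ways under these buffer conditions: their presence restrains the enzyme whose lysis rises from 30% to 60%, and favours the other. Differences in surface attraction or access are the likeliest explanation. You would need binding measurements to claim a direct interaction, but your colleague's concern does not overturn the conclusion.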